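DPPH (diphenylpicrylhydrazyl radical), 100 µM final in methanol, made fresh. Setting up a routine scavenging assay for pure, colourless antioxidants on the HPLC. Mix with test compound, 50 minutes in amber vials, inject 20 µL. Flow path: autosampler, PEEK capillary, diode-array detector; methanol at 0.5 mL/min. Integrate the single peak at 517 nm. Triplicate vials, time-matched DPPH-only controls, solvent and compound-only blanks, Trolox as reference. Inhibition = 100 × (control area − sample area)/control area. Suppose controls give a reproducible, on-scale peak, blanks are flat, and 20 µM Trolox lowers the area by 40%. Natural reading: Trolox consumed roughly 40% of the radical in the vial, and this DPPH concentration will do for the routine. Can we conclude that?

The flow path contains no column, so this is a flow-injection measurement. The single peak contains the remaining radical, reduced DPPH, the antioxidant and its products together. Its area measures the total absorbance of the mixture at 517 nm, and the question is whether that tracks the radical.

The test compounds are colourless, and flat blanks exclude a meaningful signal from them or from the injection itself. Those blanks do not contain reaction products, but oxidised Trolox absorbs negligibly at 517 nm, and the yellow reduced DPPH absorbs only weakly there compared with the purple radical. That residual absorbance would make consumption appear slightly smaller, which is tolerable in a claim of roughly 40%. Separation is therefore unnecessary.

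The response must also be proportional to concentration. With an absorption coefficient of about 12,000 per molar per centimetre, 100 µM DPPH gives an absorbance near 1.2 in a 1 cm cell, before any dilution in the capillary. This is within the normal linear range of a diode-array detector, and the control peak is on scale and reproducible.

Loss of radical by other routes comes next. Fresh reagent and amber vials limit background decay, and time-matched controls account for what remains. Transit through the capillary takes seconds, against 50 minutes of incubation, and there is no stationary phase to retain or degrade the radical. The signal should therefore represent the contents of the vial at injection.

Finally, stoichiometry provides an independent check. Each Trolox molecule reduces about two DPPH radicals, and the reaction finishes well within 50 minutes. Thus 20 µM Trolox should consume about 40 µM of the initial 100 µM, matching the supposed decrease and leaving ample range for both weaker and stronger responses.

On those results, the natural reading holds. Trolox consumed roughly 40% of the radical in the vial, and 100 µM DPPH will do for the routine as planned.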